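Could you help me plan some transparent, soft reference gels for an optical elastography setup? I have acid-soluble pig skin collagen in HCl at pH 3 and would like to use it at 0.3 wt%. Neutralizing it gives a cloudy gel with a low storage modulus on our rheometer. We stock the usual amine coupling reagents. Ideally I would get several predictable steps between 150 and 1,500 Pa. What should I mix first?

Skip neutralization, which promotes those cloudy fibrils, and gel the acidic collagen directly with EDC and NHS. Above all, start with a molar NHS:EDC ratio of 0.1. With tilapia collagen, this gives a steady rise across your range followed by a plateau, whereas the familiar 0.5 loses linearity. Transfer to pig collagen is unverified, so treat your first batch as a calibration.

Prepare final EDC/NHS concentrations of 22/2.2, 50/5 and 100/10 mM, using water with the same NaCl level for each. Don't double upward from a few millimolar, since even 10 mM is unlikely to set properly.

Combine the ice-cold solutions, shake about 20 times, and spin for a minute at 1,000 rpm and 4 °C. Return them to ice and promptly cast 2 mL per 35 mm dish. After a night at 25 °C, wash in PBS six times, for 40 minutes each.

After 24 hours, check clarity and run frequency sweeps at 37 °C. If the storage modulus stays above the loss modulus and rises with dose, interpolate between adjacent doses for your remaining steps.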